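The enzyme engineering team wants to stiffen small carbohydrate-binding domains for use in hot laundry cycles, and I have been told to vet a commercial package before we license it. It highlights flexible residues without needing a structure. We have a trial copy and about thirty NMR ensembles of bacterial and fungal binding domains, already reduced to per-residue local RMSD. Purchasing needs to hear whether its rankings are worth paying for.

These domains are largely strands joined by loops, and the loops will usually have the larger RMSD. The package could therefore correlate nicely while telling us only what secondary structure prediction already does. Dropping disordered tails wouldn't expose that, as the ordered loops would remain.

I'll put the sequences through PSIPRED and write down 3 for coil, 2 for strand and 1 for helix. I won't read the states off the structures, since the package can't either. For each domain I'll find the package's Spearman correlation with RMSD, using average ranks for ties, and subtract that of my homemade score. I'll back the purchase only if the median difference is positive and a Wilcoxon signed-rank test supports it.

I shouldn't demand 0.9, however. Around 0.7 is excellent even with coordinates available. That guide isn't well established for this family, so I'll check it with CABSflex on one model per domain. Sharply negative scores will send me looking for disulfides. Even a win would show only better ranking of local variability, leaving heat stability to be tested at the bench.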